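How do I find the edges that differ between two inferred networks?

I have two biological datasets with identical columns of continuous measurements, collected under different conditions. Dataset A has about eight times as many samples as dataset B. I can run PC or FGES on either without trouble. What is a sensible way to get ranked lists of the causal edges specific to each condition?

The eightfold gap in sample size is the important part of your question. A can detect weak edges that B overlooks, so subtracting one graph from the other produces spurious A-only edges. Work with edge frequencies over many resampled fits, and let the list you want determine how you resample A.

**Specific to A:** Use freq(A bootstrapped) − freq(B bootstrapped), each drawn with replacement at its own size. Resist shrinking A for fairness. Real A-only edges fade along with the spurious ones, and the overall ranking usually suffers.

**Specific to B:** Use freq(B bootstrapped) − freq(A subsampled), where each subsample has as many rows as B and is drawn without replacement. B keeps all its detection power while A's frequencies tend to drop. AUROC generally comes out level with or ahead of full-size bootstrapping. The evidence on precision is mixed, so try both if you need a short, reliable list.

Don't read these scores as probabilities. Generate data from known network pairs resembling yours, and use those to choose the algorithm and the thresholds.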